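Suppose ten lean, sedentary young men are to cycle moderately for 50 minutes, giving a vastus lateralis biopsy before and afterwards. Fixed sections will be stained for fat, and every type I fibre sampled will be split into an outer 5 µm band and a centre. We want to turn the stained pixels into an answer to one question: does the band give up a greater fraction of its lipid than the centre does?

For each region, measured content is C = 100 × stained area / region area. Assume, as a simplification, that C = kL + b, where L is true content, k is detection efficiency and b is non-droplet signal, with k and b unchanged by exercise. A true loss ΔL then appears as the fraction kΔL / (kL + b).

Equal true fractional losses can thus look unequal if b/(kL) differs between regions, and a small k can bury a loss in noise. The dye therefore enters the answer.

Oil Red O gives the band nearly half the signal, against just over a quarter with BODIPY 493/503, and may miss central depletion that BODIPY shows. Membrane staining might raise b, or lost central droplets might lower k, but neither is established, and BODIPY might overcount. We cannot calculate a correction, so we choose BODIPY for its greater droplet detection and repeatability.

Image within a day at uniform thresholds. Since fractional changes become differences on a log scale, test the region-by-time interaction on log C, averaged per biopsy. Conclude preferential peripheral use only if that BODIPY interaction supports it.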